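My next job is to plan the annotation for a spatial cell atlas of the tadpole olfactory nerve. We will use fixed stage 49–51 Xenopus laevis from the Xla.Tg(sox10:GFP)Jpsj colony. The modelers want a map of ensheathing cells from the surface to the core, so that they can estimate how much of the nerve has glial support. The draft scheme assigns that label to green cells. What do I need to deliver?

I should draw this map from vimentin. At these stages the reporter picks out a few round cells, mostly at the surface, so the draft scheme would hand the modelers a nearly empty core. Vimentin labels around 300 bipolar cells per nerve, enclosing bundles all the way through. Their shape and placement favor ensheathing glia, although a share could be fibroblasts. The round cells will go in as unidentified.

I need the axons as a reference. Three days before fixing, I'll electroporate 10 kDa fluorescent dextran into the nasal cavities with six pulses of alternating polarity, each 15 V and 25 ms, at 2 Hz. The tissue will get one hour in 4% formaldehyde at room temperature before I slice it horizontally at 300 µm. Next come permeabilization in 0.2% Triton X-100 and an hour's block in 2% normal goat serum. Mouse 14h7 anti-vimentin goes on for two nights at 4°C and the secondary overnight, both at 1:250.

I'll turn the stacks into cross-sections, confirm that processes surround dextran, and record each wrapping cell's depth. I must mask the bulb, or its vimentin-positive radial glia will enter the map.

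Other groups' results are mixed, so my first three or four nerves will also get a non-mouse anti-GFP, with known GFP-positive tissue alongside. If that control is dark, I'll repair the staining before interpreting anything. If most wrapping cells are green, the reporter is sound here and the draft scheme can stay.

If they lack GFP, I'll test endogenous Sox10 before entering their Sox10 status. A positive result would point to a silent or weak transgene, while a negative one would leave room for the reporter marking only precursors. On either of those branches, the modelers get the vimentin map, annotated as putative ensheathing cells.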